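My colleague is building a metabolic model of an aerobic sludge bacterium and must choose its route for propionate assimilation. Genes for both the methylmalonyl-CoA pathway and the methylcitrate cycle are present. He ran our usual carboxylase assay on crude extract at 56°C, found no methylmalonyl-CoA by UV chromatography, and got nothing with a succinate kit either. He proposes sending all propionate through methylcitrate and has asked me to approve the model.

The choice of route is premature, because both blanks could share one cause. Hot extract can hydrolyze methylmalonyl-CoA before the mutase acts, leaving free methylmalonate, which neither test detects.

He should look for that acid first. This means repeating the incubation with 40 mM [¹³C]bicarbonate, alongside controls lacking ATP or propionyl-CoA, and stopping aliquots after 0, 5 and 10 minutes. He should avoid hot acid, evaporate under nitrogen, and derivatize for half an hour at 70°C in equal parts MTBSTFA and anhydrous acetonitrile. At methylmalonate's GC-MS retention time, distinguished from succinate's with standards, he should correct m/z 290 for natural isotopes, roughly 24% of 289. A growing excess confined to complete reactions would establish carboxylase activity, though it would supply no flux value.

He can then test the route in cells fed propionate that is 10% uniformly ¹³C-labeled. Abundant M+3 in protein-derived alanine favors methylcitrate, whereas mostly M+1 and M+2 in alanine and aspartate fits carboxylation with extensive citric acid cycle turnover. Extract activities and comparative proteomics should support the final choice, since genes alone do not show use.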